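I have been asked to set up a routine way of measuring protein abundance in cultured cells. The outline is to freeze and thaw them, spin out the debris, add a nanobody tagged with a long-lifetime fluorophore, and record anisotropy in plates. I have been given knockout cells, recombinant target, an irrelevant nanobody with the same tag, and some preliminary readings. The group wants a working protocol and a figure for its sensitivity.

These readings arise from rotation between absorption and emission: target binding slows the nanobody, so its light stays more polarized. With a lifetime near 20 ns, other things that slow it will register too. Freeze-thawing releases DNA and RNA, and I cannot assume that a transparent supernatant is free of them. They may raise viscosity or hold a cationic dye. Merely subtracting a blank would leave me with a reduced window.

So digestion comes first. I will lyse in EDTA-free buffer with 5 mM MgCl2, add a nuclease that cuts both DNA and RNA, and try 90 minutes at 37 °C before centrifuging. If blotting shows target loss, I will work colder.

I do not yet know the size of the gain. The irrelevant nanobody in buffer and in lysate incubated with and without enzyme will tell me, and I will push digestion to a plateau. Only then will I examine optics and nonspecific sticking. My sensitivity figure will be 3.3σ/slope, from the standard deviation of blanks and a control-corrected calibration, both in equally digested knockout lysate.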